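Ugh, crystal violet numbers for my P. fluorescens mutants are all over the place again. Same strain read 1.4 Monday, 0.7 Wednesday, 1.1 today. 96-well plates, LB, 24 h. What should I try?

Start with washing, since P. fluorescens biofilms tear away easily. Scatter among replicate wells points to washing or evaporation, while whole plates shifting together suggests inoculum or incubation.

1. Rinse by gently submerging the plate three times, without jetting the rings. For 100 µL cultures, stain with 150 µL of 0.1% crystal violet for 15 minutes, rinse, dry, and elute in 200 µL of 30% acetic acid.
2. Start same-age overnights from fresh colonies, vortex well, and dilute to OD600 0.05 in one LB batch.
3. Incubate unstacked at 28°C in a humid box, with water in the outer wells.

Run six wells per strain, subtract blanks, and normalize to the parent on each plate. If the ratios still wander, compare 8, 16 and 24 hours, because you may be catching dispersal. For any wrinkly mutants, also plate the inocula and dispersed, unstained biofilms. Smooth variants can build up even overnight, so check whether low readings go with a higher smooth fraction.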